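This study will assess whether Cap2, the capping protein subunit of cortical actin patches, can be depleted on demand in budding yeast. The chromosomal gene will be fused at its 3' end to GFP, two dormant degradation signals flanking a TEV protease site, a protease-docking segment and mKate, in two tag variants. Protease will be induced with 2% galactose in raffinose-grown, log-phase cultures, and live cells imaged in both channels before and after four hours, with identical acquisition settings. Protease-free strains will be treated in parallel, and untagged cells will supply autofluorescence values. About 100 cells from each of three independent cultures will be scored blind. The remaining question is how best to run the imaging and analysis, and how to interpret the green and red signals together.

I'll start with what cleavage produces: Cap2-GFP carrying one exposed degron, and a separate mKate fragment carrying the other. Green therefore follows the target, while red loss reports cleavage and destruction of the released piece.

Could the bulky tag displace Cap2? Cap2 generally tolerates C-terminal fluorescent fusions, and substantial displacement would be obvious in the uninduced images as diffuse signal replacing cortical dots, so the design already checks this. Could fading mimic depletion? Bleaching and the sugar change affect protease-free cells equally, and growth alone will not dilute a protein that is still being made.

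I would collect short, unsaturated z-stacks from fresh fields at each time, keeping exposures brief because patches move. I would outline cells in transmitted light so that dark cells are counted, subtract background and matched autofluorescence, and measure whole-cell and patch intensity, normalised to the protease-free strain for each variant and culture.

I expect green and red to coincide at patches initially, then both to fall after induction, which would demonstrate depletion. Red loss with persistent green patches would mean cleavage without efficient Cap2 removal, while patch loss with unchanged total green would mean redistribution. Persistent dual-colour patches would indicate poor cleavage. I would rank the variants by residual green.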